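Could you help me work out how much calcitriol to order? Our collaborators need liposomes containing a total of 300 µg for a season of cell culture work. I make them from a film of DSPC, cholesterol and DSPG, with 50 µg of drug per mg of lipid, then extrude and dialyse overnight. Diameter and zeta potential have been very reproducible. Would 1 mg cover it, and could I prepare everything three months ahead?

Most people would order the required amount plus a handling margin, which makes 1 mg look generous. With your recipe, it would leave only about 20 µg. DSPC liposomes with cholesterol retain around 2% of their calcitriol, and making them cationic does not improve that.

First, ask whether your collaborators need rigid membranes. If they do not, change to unsaturated DOPC, which retains about 60% at much the same size and zeta potential. Your reproducible readings therefore cannot establish drug content.

Next, divide the required amount by the fraction retained. You need roughly 0.5 mg with DOPC or 15 mg with DSPC, so 1 mg should suffice only if you switch.

Before committing, make a small batch, since those figures reflect one laboratory's conditions. Measure drug and lipid by reversed-phase chromatography before extrusion and after dialysis. Use the volume-corrected drug recovery to revise your order, and the lipid recovery to spot vesicle losses.

Finally, reassay anything stored. Size and charge can hold for three months at 4 °C, but drug retention over that period is unknown.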